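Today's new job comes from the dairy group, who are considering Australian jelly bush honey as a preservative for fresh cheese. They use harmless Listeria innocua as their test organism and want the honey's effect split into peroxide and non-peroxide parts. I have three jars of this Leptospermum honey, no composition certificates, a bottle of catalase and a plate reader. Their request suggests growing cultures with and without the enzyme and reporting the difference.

Reporting that difference alone could give peroxide credit for work done by methylglyoxal (MGO). Leptospermum honeys are often rich in MGO, and catalase can partly relieve the inhibition it causes. The mechanism is unproven, and I cannot assume the size of the effect in this organism. My most important addition is therefore MGO tested alone, with and without catalase.

Lacking certificates, I will bracket the jars with artificial honeys containing 200, 600 and 1,500 mg/kg MGO. These and the real honeys get the same 1–32% w/v dilutions, each with and without enzyme, and about 1,000 cells/mL. Untreated, catalase-only and sugar-only wells complete the layout. I will keep catalase to the lowest amount that clears a peroxide spike in honey, and run the same mass of albumin to look for protein binding.

Next comes a 24-hour recording. Delayed cultures usually catch up, so an endpoint would miss the effect, while a short run would make them look fully inhibited. I will interpolate when each well reaches 10% of the untreated maximum blank-corrected OD, then subtract the time for broth with the same catalase treatment to get D. Wells that never get there are listed as over 24 hours and excluded. I will add intermediate doses wherever delays are measurable.

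For each dose, the apparent peroxide delay is P = D(honey) − D(honey + catalase), and the MGO rescue is R = D(MGO) − D(MGO + catalase). I will quote a peroxide share between roughly (P − R)/D(honey) and P/D(honey), showing how it varies across the three standards. I can claim a peroxide contribution only where P exceeds R beyond replicate error.

This calculation is unvalidated and assumes additive delays and similar MGO behavior in real and artificial honey, so I will measure peroxide production too. I will label the remainder non-peroxide, since it need not all be MGO. If the strain tolerates MGO and grows all-or-nothing, I will compare minimum inhibitory concentrations instead.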